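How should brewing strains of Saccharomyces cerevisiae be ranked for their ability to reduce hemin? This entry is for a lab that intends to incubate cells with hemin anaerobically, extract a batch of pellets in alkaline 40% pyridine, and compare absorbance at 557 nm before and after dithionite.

Extracting yeast with 40% pyridine can make the ferrous signal drift upward, overstating reduction. Whether S. cerevisiae does this is unknown, so check before ranking. Extract matched pellets anaerobically with 10%, 20% and 40% pyridine in 0.2 M NaOH, and scan repeatedly beside cell-free hemin at the same final pyridine.

If only extracts rise, take the lowest steady concentration that recovers enough heme. If 10% rises, try briefer contact. If controls rise, try fresh reagents and less pyridine. If signals drop, exclude oxygen. If everything is steady, or checking is impractical, use 10%.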